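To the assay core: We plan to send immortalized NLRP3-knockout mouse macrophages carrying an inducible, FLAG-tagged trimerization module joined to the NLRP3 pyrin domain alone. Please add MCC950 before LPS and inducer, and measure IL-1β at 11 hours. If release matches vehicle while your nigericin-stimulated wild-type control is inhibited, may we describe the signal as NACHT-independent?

Reply: You are forcing a protein into clusters and interpreting a drug's failure, which can be risky. A drug that holds its target shut may fail when crowding loosens that shape. This is probably why some clustered full-length NLRP3 fusions resist MCC950 while still signalling through their NACHT domain.

For that to mislead you, however, there must be a NACHT domain to loosen. Your construct has none, and the knockout cells supply no other NLRP3. Trimerized pyrin domains recruit the adaptor ASC directly, so a flat response is expected and your description would be correct. We will run the plate as requested and report release as a percentage of vehicle.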